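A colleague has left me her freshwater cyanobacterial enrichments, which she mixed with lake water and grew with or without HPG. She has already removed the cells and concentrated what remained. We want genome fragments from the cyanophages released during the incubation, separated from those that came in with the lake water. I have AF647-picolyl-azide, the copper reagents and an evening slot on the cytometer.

What will limit me is the light from a single phage. A quick 15–30 minute click would suit the hosts, but could leave their viruses overlapping the blank. I will start early and run six hours with air excluded and dye at only 0.1 µM. Despite my worry about extra time, background can actually fall as the particles brighten.

After three PBS washes on 100 kDa filters, I will assemble 250 µL reactions from fresh, argon-bubbled stocks. Besides the dye, they need CuSO₄ at 0.5 mM, THPTA at 2.5 mM, and aminoguanidine and sodium ascorbate at 25 mM apiece. They stay dark at room temperature with minimal headspace. Keeping oxygen out preserves Cu(I) and should protect the DNA enough for amplification, though I cannot assume intact genomes.

Then I will rinse, counterstain with SYBR Gold and chill until my slot. The equally treated no-HPG sample sets the gate, especially since chlorophyll debris can mimic AF647.

I do not know the best timing for these enrichments, so half-hour portions of sample and control will run at identical settings to show whether shorter would do.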